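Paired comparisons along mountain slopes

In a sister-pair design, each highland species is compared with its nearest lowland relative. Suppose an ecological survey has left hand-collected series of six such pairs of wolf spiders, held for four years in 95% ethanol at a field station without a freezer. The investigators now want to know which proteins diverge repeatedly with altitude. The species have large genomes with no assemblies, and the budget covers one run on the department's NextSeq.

Neither the paired design nor the sequencer changes the best first move, which is to extract RNA from the survey specimens. Although DNA seems the safer target, it would spend most of the single run on noncoding sequence. Spiders dehydrated in strong ethanol can keep enough RNA fragments to recover about nine-tenths of BUSCO genes and thousands of common single-copy orthologs.

Retain vouchers, then blot one animal per species and powder it whole over liquid nitrogen. Purify RNA with 900 µl of TRIzol and 8 µl of glycogen, increasing the amounts for large individuals. Select extracts by their overall Bioanalyzer size profile, amplify cDNA by a low-input method, and build Nextera XT libraries of 500–700 bp. Read 250 bp from each end where the kit permits. Assemble each species, remove prey and microbial transcripts, and identify orthologs before comparing the pairs.

The loss relative to frozen tissue is unknown, so check gene completeness in a small pilot before committing the run. Compare sequences only, because such material has not been validated for measuring expression levels.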